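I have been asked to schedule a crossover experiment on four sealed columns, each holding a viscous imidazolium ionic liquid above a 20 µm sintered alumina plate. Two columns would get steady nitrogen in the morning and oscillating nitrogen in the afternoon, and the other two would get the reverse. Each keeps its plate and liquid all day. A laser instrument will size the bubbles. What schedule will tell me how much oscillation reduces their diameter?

First, I need a stable steady reading from all four columns before any of them receives a pulse. That means starting with clean, dry plates and isolating the oscillator even while I align the laser.

A crossover assumes that the morning leaves no mark on the afternoon. With these materials, steady bubbles can be about a third smaller after oscillation than before it. The reversed columns could therefore lose half or more of the difference I am after, and averaging them with the others would only dilute that error. I cannot count on the lunch break either, since nobody has established the recovery time.

Once I have the baselines, I will oscillate at matched outlet flow and calculate each column's reduction as 1 − (oscillatory diameter / initial steady diameter). Any steady readings after that get their own heading, with the minutes since switching. Before a repeat, I will drain, clean and fully dry the column, then confirm its original bubble size.

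I am dropping the reversed sequence and starting every column on steady gas.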